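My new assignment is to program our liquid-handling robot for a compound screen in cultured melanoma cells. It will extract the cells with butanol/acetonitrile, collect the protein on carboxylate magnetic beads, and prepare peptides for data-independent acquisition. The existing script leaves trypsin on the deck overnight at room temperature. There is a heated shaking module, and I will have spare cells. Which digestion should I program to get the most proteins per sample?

These beads are carboxylate-coated. On unmodified silica, the rapid 60 °C trypsin protocol identifies about 25–30% more cultured-cell proteins than room-temperature overnight digestion, but that isn't established for my surface.

I will run both on replicates at equal protein input, using the whole rapid protocol: heat-stable enzyme at 1:25, its supplier's buffer, and an hour of shaking at 60 °C. Missed cleavages come second, because they cannot reveal undetected proteins. If identifications and sequence coverage rise beyond replicate scatter, I will change the script. If they are similar, time and cost decide.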